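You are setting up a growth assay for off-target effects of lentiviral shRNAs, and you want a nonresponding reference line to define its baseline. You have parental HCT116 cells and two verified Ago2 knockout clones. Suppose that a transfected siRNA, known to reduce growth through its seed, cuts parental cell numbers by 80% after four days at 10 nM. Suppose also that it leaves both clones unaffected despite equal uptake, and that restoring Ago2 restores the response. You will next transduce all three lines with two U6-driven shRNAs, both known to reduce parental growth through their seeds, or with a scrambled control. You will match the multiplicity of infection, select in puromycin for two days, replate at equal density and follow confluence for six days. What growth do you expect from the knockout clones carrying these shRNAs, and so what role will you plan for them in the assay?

The siRNA result is convincing on its own terms. Equal uptake excludes failed delivery, two clones make a clonal oddity unlikely, and rescue ties the response to Ago2. What I have to judge is how far that dependence extends to a different way of supplying the guide.

Seed-mediated repression does not require slicing. Ago1, Ago3 and Ago4 can all bind seed matches and recruit the machinery that represses and degrades messages, and my clones retain those genes. Why, then, did the siRNA need Ago2? That particular duplex may rely on Ago2 to discard its passenger strand efficiently, or a single 10 nM dose, diluted by division, may load too little of the remaining Argonautes to matter. Neither explanation makes the cells incapable of responding to a seed.

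An integrated U6 cassette changes the exposure considerably. It produces abundant hairpin continuously, feeding it through Dicer and the normal microRNA loading route for at least the eight days of selection and measurement. Even slowly activated guides can build up in Ago1 and Ago3. Puromycin also removes untransduced cells and may favour those with well-expressed integrations. General stress from the virus, the drug or competition with endogenous microRNAs should largely appear in the scrambled control, and replating evens out starting density. None of those measures prevents the remaining Argonautes from using the two toxic seeds.

If they do, and I have defined the knockouts as zero response, I will subtract real toxicity from every measurement. An shRNA that slowed parental and knockout cells equally would appear harmless, which is the very error this assay should prevent.

I expect both shRNAs to slow the knockout clones relative to scrambled, possibly less than they slow the parent. Findings on whether shRNA seed toxicity survives Ago2 loss are mixed across labs. I am moderately confident of the direction and unsure of the size. I will include the clones as test lines for Ago2 dependence, without relying on them as a nonresponding reference, and use each line's own scrambled culture as its baseline.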